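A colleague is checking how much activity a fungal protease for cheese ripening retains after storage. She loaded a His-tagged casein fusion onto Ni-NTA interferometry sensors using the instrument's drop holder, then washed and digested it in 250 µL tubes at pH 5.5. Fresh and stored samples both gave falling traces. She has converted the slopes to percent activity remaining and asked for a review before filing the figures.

Most people would compare those slopes directly, but at pH 5.5 intact substrate leaches from Ni-NTA in tubes, so even dead enzyme looks active. She should repeat the measurement, washing for 60 seconds in a tube, then for 30 seconds in a fresh 4 µL drop, and replacing that drop with 4 µL of protease. Net leaching essentially stops in drops, so the baseline should be level. She should fit about 2 to 10 seconds and subtract only a drop blank. Because the evidence is limited, she should confirm that this blank stays flat in her buffer.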